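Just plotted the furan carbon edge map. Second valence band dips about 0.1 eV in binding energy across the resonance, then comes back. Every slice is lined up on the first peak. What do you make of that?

My best bet is a change in the first band's vibrational envelope. On resonance, nuclear motion in the core-excited state redistributes vibrational intensity while the ionisation energy stays fixed. If the first peak shifts 0.1 eV to higher binding energy, pinning it makes the second band dip by just that much.

Replot without alignment, using photon energy minus kinetic energy, and overlay slices on and off resonance at matched resolution. See which band changes shape, since either could, and whether the other bands share the dip in the aligned map, which would implicate your reference.

If so, align on the prominent peak of the band that changes least, quite possibly the second, giving it that same peak's binding energy in a calibrated direct spectrum. Use the first band's origin only if it stays clearly identifiable, since it can get lost on resonance even at high resolution. If no band is stable, use an admixed argon line, or interpolate the correction between off-resonance slices.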